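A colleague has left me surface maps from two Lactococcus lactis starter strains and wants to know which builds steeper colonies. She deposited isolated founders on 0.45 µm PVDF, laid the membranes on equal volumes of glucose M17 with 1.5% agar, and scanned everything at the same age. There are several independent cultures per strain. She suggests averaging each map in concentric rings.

These are lactococci, which have no flagella and do not swim. Ring averaging would worry me with motile E. coli, since firm agar does not stop those cells moving across a membrane and distorting the colony. That is when deleting *fliC* first pays off. Here there is no flagellar motility to remove, and her plan is sound. I will locate each center, confirm roundness as I normally would, calculate mean height in each ring, and compare the slopes between strains, treating the independent cultures as replicates.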